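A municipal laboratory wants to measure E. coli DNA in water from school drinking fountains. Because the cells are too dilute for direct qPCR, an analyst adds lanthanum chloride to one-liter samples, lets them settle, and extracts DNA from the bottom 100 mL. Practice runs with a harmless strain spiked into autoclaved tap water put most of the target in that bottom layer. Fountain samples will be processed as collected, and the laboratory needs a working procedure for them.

The practice recipe needs one addition, which is sodium bicarbonate before the lanthanum. Lanthanum flocculation can work well in autoclaved tap water yet give no enrichment in the same water fresh from the tap. Insufficient alkalinity is the likely cause, although this is unproven. Bicarbonate greatly improves capture, whereas adjusting the pH between 7 and 9 does not.

Dissolve 1.68 g of sodium bicarbonate in each liter to give 20 mM. Do not economize, since doses below 10 mM are untested. Then add 2 mL of 100 mM lanthanum chloride per liter to give 0.2 mM. Mix for 20 minutes and allow 60 minutes for settling. Carefully draw off the upper 90%, saving an aliquot, and homogenize the remaining floc phase before sampling it.

Before the survey, run spiked replicates of non-autoclaved fountain water with 0, 10 and 20 mM added bicarbonate. Visible flocs do not prove capture, so measure the target DNA concentration (C) and volume (V) of both phases:

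Efficiency (%) = 100 × C_floc × V_floc / (C_floc × V_floc + C_supernatant × V_supernatant)

A tenth of the volume holds a tenth of the cells without any enrichment, so a value near 10% means failure. Aim for more than 60%. If either phase is negative, the efficiency is undetermined, and the run should be repeated at about 10⁶-10⁷ CFU per liter. To estimate original cell numbers, also measure overall recovery against a directly extracted spike.

Expect to capture half or more of a heavy E. coli spike. Sparse samples may give poorer capture or nondetects, and other species need their own correction factors. The evidence for this recipe is limited, so check each new supply or larger volume. If capture remains poor, use membrane filtration or centrifugation for small volumes and ultrafiltration for large ones.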